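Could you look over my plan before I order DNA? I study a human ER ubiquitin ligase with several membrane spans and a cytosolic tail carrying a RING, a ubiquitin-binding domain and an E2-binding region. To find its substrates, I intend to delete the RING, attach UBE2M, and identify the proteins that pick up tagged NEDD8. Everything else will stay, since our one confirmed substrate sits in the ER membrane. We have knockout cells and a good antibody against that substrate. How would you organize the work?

Order three RING-free UBE2M fusions. Make one from the ubiquitin-binding domain alone, one from that domain through the E2-binding region, and one as you proposed.

Your design looks the most natural, but a fusion that keeps the membrane spans can be expressed and still label almost nothing. A small cytosolic piece can label even a membrane-anchored substrate, including when its only annotated job is binding ubiquitin. The reason is unsettled and the evidence comes from one ligase, so let a pilot choose.

Put each fusion into your knockout cells with His-biotin-tagged NEDD8, using the unfused ligase as the baseline. After confirming expression, ask whether total NEDD8 conjugates rise and whether your confirmed substrate is modified. Drop any construct that fails either test.

Take two active fusions, if you have them, through nickel and streptavidin purification and mass spectrometry. Add free UBE2M and a binding-defective fragment as controls, because a ubiquitin-binding domain may also catch other ligases' substrates. Finally, test whether the intact ligase binds and ubiquitinates your candidates.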